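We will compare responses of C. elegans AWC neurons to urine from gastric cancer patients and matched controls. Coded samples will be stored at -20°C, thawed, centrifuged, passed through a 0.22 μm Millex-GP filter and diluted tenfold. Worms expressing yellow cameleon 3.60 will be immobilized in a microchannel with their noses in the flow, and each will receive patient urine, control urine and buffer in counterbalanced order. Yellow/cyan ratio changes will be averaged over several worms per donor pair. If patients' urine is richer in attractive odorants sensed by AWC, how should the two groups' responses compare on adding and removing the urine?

I start with the sign of the response. AWC is an odor-OFF neuron, so attractants lower its calcium and their removal triggers a rise. Cameleon's yellow/cyan ratio increases with calcium, so it should follow the same directions.

I then wonder whether the odorants survive preparation. Freezing and thawing can lose volatiles, and the polyethersulfone filter, tubing and channel walls can take up hydrophobic compounds. But both groups get the same handling, and losing a similar fraction preserves their ranking. To erase the difference, the relevant compounds would have to be almost entirely removed, which seems unlikely with capped samples and brief passage through a low-binding membrane. Anything leaching from the filter would be shared by both groups, and would have to nearly saturate AWC after tenfold dilution to hide the contrast. Passing the buffer through the same filter type would reveal such a background.

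I also consider what urine does besides smell. Even diluted, it changes salt, pH and osmolarity, and the fluorescent proteins are somewhat sensitive to pH and chloride. However, the indicator sits inside a neuron that regulates both, with only the worm's nose exposed. Differences in urine concentration could add scatter between donors, but would have to track cancer status strongly to reverse the result, and nothing here suggests that. The buffer trials cover flow switching and illumination, while counterbalancing spreads adaptation across both groups.

I therefore expect the yellow/cyan ratio to fall when urine is added, more so with patient urine, and to rise transiently when it is removed, with a larger peak after patient urine. Buffer should produce little change. The removal peak should separate the groups most clearly, because resting calcium leaves limited room for a fall and the two dips may look small and similar.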